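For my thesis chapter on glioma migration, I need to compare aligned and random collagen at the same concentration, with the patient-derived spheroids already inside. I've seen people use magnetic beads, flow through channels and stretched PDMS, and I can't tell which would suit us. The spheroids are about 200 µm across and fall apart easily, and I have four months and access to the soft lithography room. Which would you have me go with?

Go with stretched PDMS. Channel flow can shear fragile spheroids, and beads give patchier alignment and leave iron in the gel.

Coat thin wells with polydopamine so the collagen grips, prestretch by 30 to 40%, and add spheroids in neutralized 2 mg/ml collagen using a wide-bore, BSA-rinsed tip. Release as fibrils first appear, since a set gel buckles, then finish setting at 37°C. Calibrate the hold without cells, starting around five minutes at room temperature. Fibrils align perpendicular to the release. A thin collagen underlayer stops spheroids sinking onto the silicone, but check it for wrinkles.

Cast random controls from the same mix in unstretched wells, matching final thickness, and check both by confocal reflectance, since compression can also concentrate collagen. Measure invasion against each spheroid's outline just after release.

Give it a month. How well spheroids tolerate release is uncertain, so compare viability with controls on day 3. If it damages them, switch to beads, which spare them the squeeze.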